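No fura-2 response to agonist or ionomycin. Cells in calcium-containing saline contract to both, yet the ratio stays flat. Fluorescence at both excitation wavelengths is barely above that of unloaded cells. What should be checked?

Check dye loading first. Contraction shows that the cells respond, while fluorescence near the unloaded level means that you are mostly taking a ratio of background.

- The fura-2 AM may have hydrolysed. Dissolve a fresh aliquot at 1 mM in anhydrous DMSO, and confirm that it is the AM ester, since the salt will not enter cells.
- Loading conditions may be poor. Try 2 to 5 µM with 0.02% Pluronic F-127 for 30 to 60 minutes at room temperature in the dark. Omit serum, whose esterases cleave the dye, then wash and allow 20 to 30 minutes for de-esterification.
- The cells may be exporting dye. If they start bright and fade, include 1 to 2.5 mM probenecid during and after loading.
- The optics may be passing too little light. Check the lamp, shutter, 340 and 380 nm excitation, dichroic, 510 nm emission filter and the objective's UV transmission.

The quickest way to separate loading from optics is to image a drop of about 5 µM fura-2 salt. A bright signal at both wavelengths, with a higher ratio in calcium than in EGTA, clears the microscope.

After reloading, aim for several times the unloaded signal and subtract background at each wavelength. Ionomycin should then raise the 340 signal and lower the 380. If UV throughput remains poor, fluo-4 AM is a fallback, although contraction can distort its signal.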